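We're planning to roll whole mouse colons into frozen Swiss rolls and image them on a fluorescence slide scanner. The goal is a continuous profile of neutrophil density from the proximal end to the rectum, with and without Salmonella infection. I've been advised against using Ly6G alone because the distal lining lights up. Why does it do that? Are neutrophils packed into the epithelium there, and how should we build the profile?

It lights up because distal colonocytes express Ly6g themselves. They carry abundant RNA for it, and infiltrating neutrophils are not the main source of the epithelial signal. Mouse distal epithelium stains strongly even in uninfected animals, where neutrophils are scarce, whereas proximal epithelium has little or no staining.

A scanner records that signal just as a confocal does. Along a Swiss roll, a Ly6G trace will be higher at the distal end of a healthy colon, and your software would turn that into an apparent concentration of neutrophils. Build the profile from neutrophil elastase instead, using this plan.

1. Roll infected and healthy colons in the same orientation, note which end lies at the centre, and cut frozen sections at 10 µm.
2. Give the slides 15 minutes in 4% paraformaldehyde, followed by 10 minutes in 0.3% Triton X-100/PBS, both at room temperature.
3. Cover them with 3% BSA/PBS for 1 hour to block.
4. Add conjugated elastase and Ly6G antibodies in separate colours, and leave them at 4 °C overnight.
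5. Wash with PBS/0.1% Tween-20, apply phalloidin for 30 minutes to outline the tissue, and mount with DAPI.
6. Scan all the rolls at the same settings, using confocal images wherever cells are too crowded to resolve.
7. Trace each colon from end to end, divide it into equal fractions of its length, and count nucleated elastase-positive cells per mucosal area in each fraction.

In healthy rolls, expect a ribbon of Ly6G along the distal turns with few elastase-positive cells beside it. Keep that channel for illustration. For your neutrophil profile, plot the elastase counts against position, and read infiltration as the excess over healthy mice at the same point along the colon.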